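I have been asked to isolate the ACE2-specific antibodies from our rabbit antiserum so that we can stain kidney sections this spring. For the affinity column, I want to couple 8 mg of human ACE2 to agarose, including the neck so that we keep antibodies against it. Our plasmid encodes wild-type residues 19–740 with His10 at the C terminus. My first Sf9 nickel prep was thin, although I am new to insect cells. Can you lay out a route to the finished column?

Your technique may be fine. This antigen is an active zinc carboxypeptidase, and it can chew away its own His tag in the medium long before you harvest. The cells secrete it normally, and you discard it with the flow-through. An affinity column has no use for that activity, so the key move is switching to the T371W mutant.

First, test leftover medium on two Westerns. Good anti-ACE2 staining alongside poor anti-His staining supports tag removal. If neither antibody gives much signal, troubleshoot expression as well.

Second, make the mutation, which places a large side chain in the substrate pocket. Arrange the insert as melittin signal peptide, ectodomain, TEV site, short spacer and His10. Do not shorten it to residue 615, as you would sacrifice the neck.

Third, repeat both Westerns on a small mutant culture. Experience with other linkers and harvest times is limited, so use this to find when your tagged protein peaks.

Fourth, infect one to two liters of Sf9 at 2 million cells/mL, using about 20 mL of P2 per liter. Harvest at 96 hours unless your pilot favors another time. You can anticipate close to 10 mg per liter. Skip EDTA entirely: although it can rescue the wild-type tag, you would get 1 mg per liter or less.

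Fifth, apply filtered medium to EDTA-resistant nickel resin, rinse with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole, and release the protein with 300 mM imidazole.

Sixth, look for a dimer near 160–175 kDa by gel filtration with light scattering. Assay it beside purchased wild type with a fluorogenic substrate, expecting a trace of activity, and check that your serum recognizes both similarly.

Finally, exchange the protein into imidazole-free coupling buffer and attach it to activated agarose according to the supplier's instructions.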